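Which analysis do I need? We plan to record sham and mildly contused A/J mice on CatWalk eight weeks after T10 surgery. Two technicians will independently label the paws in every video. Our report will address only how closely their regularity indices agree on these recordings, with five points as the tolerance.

A standard score in a single inbred stock raises a question, because a built-in defect can conceal differences between treatments. A yeast host with its own growth limit, for instance, makes good and poor enzymes look equal. Similarly, A/J shams have regularity near 50%, probably masking mild injury, which appears chiefly in girdle support.

For that to mislead you, however, you would have to be inferring something about injury. Your comparison is between two readings of the same video, and any oddity of gait is identical for both readers.

Use an ordinary Bland–Altman analysis. Plot the technicians' difference against their mean, calculate 95% limits of agreement allowing for repeated videos per mouse, and see whether those limits fall within five points.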